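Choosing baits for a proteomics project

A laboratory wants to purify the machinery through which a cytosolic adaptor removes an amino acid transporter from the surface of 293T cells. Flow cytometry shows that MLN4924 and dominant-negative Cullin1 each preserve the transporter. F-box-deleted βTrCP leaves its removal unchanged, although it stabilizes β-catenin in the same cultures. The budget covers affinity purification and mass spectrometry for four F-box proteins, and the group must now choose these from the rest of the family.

Settle βTrCP's role before choosing baits, or the project may omit the very ligase it seeks. The truncated protein can protect one substrate yet miss another dependent target at every dose tried. Stabilized β-catenin therefore cannot vouch for the transporter assay. How often this happens is unknown, so check genetically.

Disrupt both βTrCP1 and βTrCP2 with CRISPR, sequence all alleles, and stably restore each paralog in a separate line. They may contribute unequally, as with HIV-1 Vpu, which mainly uses βTrCP2. In every line, divide surface transporter without adaptor by surface transporter with adaptor. Dependence drives this ratio toward one in the knockout, and the relevant paralog raises it again.

Run a ligase-binding mutant of the adaptor alongside. Its difference from wild type should disappear in the knockout and return on restoration, unless the mutation also disturbs other partners.

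If dependence emerges, make the restoring paralog the first bait. Give all four places to other proteins if transporter removal survives a verified double knockout that rescues a known βTrCP target.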